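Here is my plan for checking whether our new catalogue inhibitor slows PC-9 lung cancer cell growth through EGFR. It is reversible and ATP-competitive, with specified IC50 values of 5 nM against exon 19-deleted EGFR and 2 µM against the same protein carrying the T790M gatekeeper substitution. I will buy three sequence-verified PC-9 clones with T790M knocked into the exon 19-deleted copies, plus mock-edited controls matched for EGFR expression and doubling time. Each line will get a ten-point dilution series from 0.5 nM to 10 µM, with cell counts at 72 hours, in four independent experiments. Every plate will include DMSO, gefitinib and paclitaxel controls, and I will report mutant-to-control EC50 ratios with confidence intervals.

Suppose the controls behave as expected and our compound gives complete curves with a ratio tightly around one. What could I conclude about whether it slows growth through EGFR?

The specified potencies differ 400-fold, which gives your comparison plenty of room. If the compound slowed growth only through EGFR, a control EC50 of 20 nM should move to around 8 µM in the edited clones, and you would probably see incomplete curves. Even a tenth of that shift would be unmistakable across four experiments.

Catalogue values may come from enzyme assays with far less ATP than the millimolar level in cells. However, T790M tends to increase the receptor's affinity for ATP, so I would expect competition to preserve or widen the gap for a reversible inhibitor. Serum binding and poor uptake should move both curves by a similar factor and cancel in the ratio. Nor should the receptor soak up enough drug to equalize them, since 5,000 cells carrying a million receptors each contribute only about 0.1 nM in a 100 µL well.

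PC-9 has amplified EGFR, so incomplete editing could in principle leave the clones sensitive. A large gefitinib shift rules that out by showing that they have enough resistant receptor to keep growing. Matched paclitaxel responses, expression and doubling times, along with three separate clones, make it very unlikely that some general frailty happens to cancel a real resistance.

The remaining limit is that the compound could inhibit EGFR while also hitting something else that stops growth at similar or lower concentrations. Protecting EGFR would then rescue very little. That is plausible if the shared EC50 is in the low nanomolar range. If it is micromolar, the compound is probably reaching or inhibiting cellular EGFR much less effectively than its specification suggests, because these cells depend on that receptor.

You could therefore conclude with good confidence that EGFR inhibition does not account for the compound's growth potency in PC-9 cells, and that another activity is sufficient to produce the effect. You could not conclude that it leaves EGFR uninhibited. The design supports that reading, and I would run it as written.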